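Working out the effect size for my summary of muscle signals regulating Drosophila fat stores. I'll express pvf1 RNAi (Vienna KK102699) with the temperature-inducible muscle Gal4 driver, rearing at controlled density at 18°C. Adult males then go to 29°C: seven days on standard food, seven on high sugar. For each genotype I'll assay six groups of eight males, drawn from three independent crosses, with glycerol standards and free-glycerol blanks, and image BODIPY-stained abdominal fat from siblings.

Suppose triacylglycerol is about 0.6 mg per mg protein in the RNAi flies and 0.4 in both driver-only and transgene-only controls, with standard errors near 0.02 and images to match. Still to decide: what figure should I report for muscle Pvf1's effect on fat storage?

Let's put 0.6 beside 0.4. We have a difference of 0.2 mg per mg protein with a standard error near 0.03, and a ratio of 1.5 with a standard error near 0.09.

Could the assay distort that? At roughly 50 μg protein per male, eight flies give us 160 versus 240 μg triacylglycerol, easily diluted into the standard range, and saturation would shrink the gap. For protein loss alone to explain it, we would need a third of the protein to disappear, and that would not produce matching BODIPY images.

Now we ask whether the line does something besides lowering Pvf1. The transgene-only control matches the driver control, so simple insertion effects look negligible. Effects that need Gal4 remain possible, including off-target silencing and an extra insertion, found in roughly a quarter of KK lines, that can drive the neighbouring gene tiptop. However, we would need this line to have such a defect and that defect to raise fat substantially from adult muscle alone. Rearing at 18°C largely removes developmental effects, while fourteen warm days comfortably exceed the day or two needed for induction. Pvf1 knockdown is the likelier explanation, and a non-overlapping hairpin would secure the attribution.

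We should report about 50% more triacylglycerol per unit protein, or 1.5-fold, with a rough 95% interval of 1.3 to 1.7. We label it as the effect of adult muscle pvf1 RNAi (KK102699) in males after seven days on high sugar, relative to both controls.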